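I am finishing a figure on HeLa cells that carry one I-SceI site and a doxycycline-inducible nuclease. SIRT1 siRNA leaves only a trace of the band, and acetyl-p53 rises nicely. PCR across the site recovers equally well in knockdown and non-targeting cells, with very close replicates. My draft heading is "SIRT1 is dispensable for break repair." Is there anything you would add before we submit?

Add ChIP at the break. That trace of SIRT1 could supply one site even while p53 acetylation rises, and close replicates cannot exclude this.

In both transfections, measure SIRT1 above IgG and H4K16ac per total histone beside the cut. Sample before induction, at its end, and about 4, 16, and 24 hours later. Keep your heading only if SIRT1 remains near background and acetylation remains elevated throughout in the knockdown. Otherwise write "Repair was unchanged at the depletion achieved," and retest with a knockout or inhibitor, repeating the ChIP.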